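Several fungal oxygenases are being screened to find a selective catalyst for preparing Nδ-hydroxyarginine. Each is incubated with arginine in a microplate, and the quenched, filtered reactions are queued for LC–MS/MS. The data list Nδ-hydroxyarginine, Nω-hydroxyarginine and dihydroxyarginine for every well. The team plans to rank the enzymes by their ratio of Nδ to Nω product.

Dihydroxyarginine can lose a hydroxyl spontaneously, so each measured isomer is the sum of enzymatic product and breakdown product. A selective enzyme that oxidizes twice can therefore look unselective. After protein removal, only the breakdown term can grow, which gives the test. Before ranking, measure fresh filtrates against an internal standard, then remeasure after hours, a day and a week at room temperature. An isomer that increases as dihydroxyarginine declines cannot simply be credited to the enzyme. Evidence across enzymes is sparse, so check each candidate.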